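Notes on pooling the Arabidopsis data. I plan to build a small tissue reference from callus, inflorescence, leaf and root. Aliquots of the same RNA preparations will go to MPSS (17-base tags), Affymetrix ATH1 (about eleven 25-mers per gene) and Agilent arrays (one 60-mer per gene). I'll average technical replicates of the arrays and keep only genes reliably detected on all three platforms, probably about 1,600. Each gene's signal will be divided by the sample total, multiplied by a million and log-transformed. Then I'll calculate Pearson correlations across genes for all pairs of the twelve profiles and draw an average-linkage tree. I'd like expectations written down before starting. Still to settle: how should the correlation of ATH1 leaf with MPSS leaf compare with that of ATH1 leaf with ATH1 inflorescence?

The obvious expectation is that the two leaf profiles will correlate best, since they come from the same RNA.

However, each platform measures each gene with its own efficiency. Probe affinity affects the arrays, while restriction site availability and tag sequence affect MPSS, often by severalfold. Dividing by the sample total removes only an overall scale factor, and averaging replicates leaves these biases intact. Could tissue differences outweigh them? That is unlikely here, because the detection filter favours abundant, broadly expressed genes, many of which differ only modestly between leaf and inflorescence. Two ATH1 profiles share every probe bias, which raises their correlation, whereas ATH1 and MPSS have largely unrelated biases.

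I therefore expect ATH1 leaf to correlate better with ATH1 inflorescence (roughly 0.7–0.9) than with MPSS leaf (roughly 0.4–0.6), and the tree to group mainly by platform. Before pooling, I'll subtract each gene's mean log signal across the four tissues, separately within each platform. That cancels the constant biases and should let the profiles group by tissue.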